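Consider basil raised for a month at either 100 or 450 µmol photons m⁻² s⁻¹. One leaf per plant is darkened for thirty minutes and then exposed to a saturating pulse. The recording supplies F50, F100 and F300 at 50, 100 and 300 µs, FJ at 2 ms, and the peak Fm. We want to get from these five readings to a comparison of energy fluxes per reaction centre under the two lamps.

Ordinarily, trapping comes from the initial slope, but excitation sharing between photosystems divides that slope by 1 + C, where C can vary with growth light.

Independent units would close exponentially. Since 50–100 µs is one fifth of 50–300 µs, their fractional rise at 100 µs would be

WE = 1 − [(FJ − F300)/(FJ − F50)]^(1/5).

We observe W = (F100 − F50)/(FJ − F50). With VJ = (FJ − F50)/(Fm − F50), the sharing model gives W = WE/[1 + C × VJ × (1 − WE)], so

C = (WE − W)/[VJ × W × (1 − WE)].

Therefore, multiply each trace's standard fluxes by its own 1 + C. Differences may reverse, and the model is debated, so test both versions.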